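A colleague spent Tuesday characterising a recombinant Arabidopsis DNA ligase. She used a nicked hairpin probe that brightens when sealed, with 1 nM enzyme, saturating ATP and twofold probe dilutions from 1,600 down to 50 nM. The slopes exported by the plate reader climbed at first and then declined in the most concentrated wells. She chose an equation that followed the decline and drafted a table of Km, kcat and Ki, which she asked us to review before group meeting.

That Ki may describe the readout. Concentrated beacons can brighten late, lowering apparent rates while ligation continues normally. Repeat with eight concentrations across roughly 10–225 nM and fit plain Michaelis–Menten, even if that reaches only twice Km and leaves kcat extrapolated. A ceiling near 300 nM rests on thin evidence, so inspect the raw traces and stay safely below any lag. Then ligate an end-labelled, quencher-free substrate across the original range, stop early and run a urea gel. Consider inhibition only if product amounts (fraction ligated × concentration) also fall.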